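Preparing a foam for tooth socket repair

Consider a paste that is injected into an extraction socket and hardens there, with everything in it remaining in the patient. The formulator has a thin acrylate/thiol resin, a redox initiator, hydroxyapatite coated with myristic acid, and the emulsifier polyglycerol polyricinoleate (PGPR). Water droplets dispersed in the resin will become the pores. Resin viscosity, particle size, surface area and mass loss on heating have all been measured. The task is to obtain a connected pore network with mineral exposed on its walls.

The pores of an emulsion-templated foam reflect whatever covered the droplets when the resin set. Particles generally leave closed pores around a tenth of a millimeter wide, whereas surfactant gives connected pores about a third that size.

When both are used and surfactant is scarce, the order of addition matters. Combining them at the outset can prevent stable emulsification, probably through a change in particle wettability. Adding surfactant to the completed emulsion preserves stability, but can leave the shells unbroken. It is therefore introduced immediately before the final water, which is thought to give it fresh interface after most particles have settled into place.

1. Select resin of 6–7 cP and sieved particles near 50 nm. Confirm a coverage of 17–38 µmol/m² using f/(M × S), where f is fractional mass loss at 200–600 °C, M is the acid's molar mass and S is specific surface area.
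2. Disperse initiator and 8.5 wt% particles in surfactant-free resin by centrifugal mixing at 2,500 rpm for 2.5 minutes.
3. Blend PGPR (2.5 wt% of monomer) one-to-one by mass with part of the formulation's thiol.
4. Prepare three portions of 1% w/v calcium chloride, together forming about 68% of the emulsion's volume.
5. Incorporate two portions successively with 25-second bursts of manual or slow reciprocating shaking. Centrifugal mixing, though suitable for surfactant emulsions, may fail here.
6. Introduce the PGPR blend.
7. Add the remaining portion, shake to uniformity and cure.

Verify windows by electron microscopy, surface mineral by alizarin red, and cell tolerance on unextracted foam. Lowering the particle content favors openness at the expense of attachment, while raising it to around 12% tends to close the pores.

Support for this sequence is qualitative, and laboratories have not all found the same behavior. Confirm it for each new resin by comparing early, intermediate and final addition at a fixed dose.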